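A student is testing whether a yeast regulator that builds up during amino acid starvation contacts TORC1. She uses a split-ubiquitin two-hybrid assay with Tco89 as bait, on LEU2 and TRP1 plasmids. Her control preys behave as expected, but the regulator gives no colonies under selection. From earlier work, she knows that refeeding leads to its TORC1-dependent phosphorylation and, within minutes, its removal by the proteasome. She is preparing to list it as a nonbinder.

**Question 1. Why is her conclusion premature?**

Spotting cells on nutrient agar supplies the very signal that destroys the prey. Even a true partner could be too scarce to switch on the reporters.

**Question 2. Which inhibitor should she try first, and how?**

She should use MG-132, which blocks the proteasome and spares even phosphorylated prey. Rapamycin would disturb her bait, and doses that permit colonies may leave degradation running. To each liter of agar at 55°C, she adds 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS. This gives 75 µM drug, 0.5% DMSO and the 0.003% SDS needed for uptake. She pours −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade, plus a set omitting only MG-132, and grows tenfold dilutions for three days at 30°C.

**Question 3. What would count as an answer?**

Binding is indicated if the pair outgrows the negative control under selection while matching it on −Leu/−Trp. Because many proteins are stabilized, she should confirm it in vitro. The dose has not been optimized, so a negative means little unless an immunoblot shows that the prey accumulated.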